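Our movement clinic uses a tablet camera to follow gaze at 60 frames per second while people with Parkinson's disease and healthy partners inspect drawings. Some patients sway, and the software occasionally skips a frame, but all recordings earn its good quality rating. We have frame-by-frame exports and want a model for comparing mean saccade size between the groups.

The swaying matters because it can concentrate skipped frames among patients. If frames fail independently with probability p, a saccade spanning n frames stays intact with probability (1 − p)^n, roughly 1 − np. Longer movements thus suffer most, and failures clustered around saccades do more damage. Measured size can consequently fall as p rises, despite good ratings, and this is instrument error even when disease causes the sway.

Approximating that decline by a line gives `size ~ group + age + sex + percent_invalid`. Report it beside the fit without loss. A difference that disappears cannot be distinguished from unequal tracking.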